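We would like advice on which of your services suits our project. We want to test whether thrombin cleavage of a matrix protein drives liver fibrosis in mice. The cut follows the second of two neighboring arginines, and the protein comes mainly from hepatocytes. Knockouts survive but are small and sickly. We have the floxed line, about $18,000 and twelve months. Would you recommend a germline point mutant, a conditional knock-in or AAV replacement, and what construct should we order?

We recommend AAV replacement in your floxed line, provided the coding sequence fits. Deleting in adults should avoid the sickly knockout background, hepatocytes are easy to transduce, and it is the option most likely to deliver fibrosis data within your time and budget.

Order AAV8 vectors with a hepatocyte-specific promoter such as TBG, carrying wild-type or resistant mouse cDNA with its native signal peptide, plus Cre and empty control vectors. The whole genome must stay within about 4.7 kb, leaving roughly 3.3 to 3.8 kb for cDNA depending on the regulatory elements.

For the mutant, start by changing only the second arginine to glutamine, which removes the charge but keeps similar bulk, with alanine as an alternative. Thrombin depends strongly on that residue, while changing both may add little resistance and raises the risk of disrupting binding to integrins, heparin or other partners. Before packaging, compare single and double mutants for secretion, thrombin resistance and a relevant function. Use the double only if substantial cleavage persists.

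Give Cre at about 1 × 10^11 genome copies per mouse intravenously, and pilot the replacement at roughly 3 × 10^10 to 3 × 10^11 to match endogenous protein levels. Compare undeleted controls, deletion alone, wild-type rescue and mutant rescue, typically with 10 to 12 mice each, starting injury after three weeks. Confirm that uninjured mutant-rescued mice stay healthy and lack any defects seen with deletion alone, so loss of function isn't mistaken for an effect of blocking cleavage. Normal protein levels and cell results do not rule that out. Also compare the ratio of cleaved to intact protein in injured livers from both rescue groups, since culture can hide residual cutting. Allow three months for constructs and virus, two for the pilot and four for the study, and get quotes including housing.

The main weakness is that hepatocyte turnover dilutes AAV, particularly with carbon tetrachloride, so keep injury to four to six weeks and measure expression at the end.

Choose a CRISPR germline point mutant if the cDNA is too large or you need prolonged injury, although cohorts would take most of your year. A conditional knock-in is worthwhile only if that mutant proves unhealthy, and would probably exceed both limits.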